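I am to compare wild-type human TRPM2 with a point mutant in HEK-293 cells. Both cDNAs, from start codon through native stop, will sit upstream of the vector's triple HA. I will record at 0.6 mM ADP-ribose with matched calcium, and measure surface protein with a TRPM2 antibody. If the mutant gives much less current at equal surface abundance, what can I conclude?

I would be inferring function from a tagging vector's product, and added residues can disable a protein without misplacing it. One small secreted fungal protein, for unknown reasons, is inactivated by a tag yet reaches the right compartment. Likewise, C-terminal triple HA leaves human TRPM2 at the surface with weak currents and almost no H2O2 response, which stopping after one copy largely corrects.

But that requires the repeats to be translated. My inserts keep their own stop codons, so neither channel carries any HA. I can conclude that the mutation impairs channel function under these conditions, and I will use the constructs as planned.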